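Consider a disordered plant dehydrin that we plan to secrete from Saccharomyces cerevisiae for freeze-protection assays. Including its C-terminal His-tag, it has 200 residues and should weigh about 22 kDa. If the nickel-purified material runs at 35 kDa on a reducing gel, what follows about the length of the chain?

Sequence the band's N-terminus and blot for its C-terminal tag before assigning length. To see why, take a chain spanning residues i through j. Its polypeptide mass is about (j − i + 1) × 110 Da. In yeast-secreted disordered proteins, O-mannose can add an unknown upward gel shift, so 35 kDa fixes neither i nor j. Tagless fragments can copurify on nickel, even in guanidine, so capture does not fix j. Sequencing supplies i, and a tag signal supports j = 200. Conclude full length when i = 1 and j = 200.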